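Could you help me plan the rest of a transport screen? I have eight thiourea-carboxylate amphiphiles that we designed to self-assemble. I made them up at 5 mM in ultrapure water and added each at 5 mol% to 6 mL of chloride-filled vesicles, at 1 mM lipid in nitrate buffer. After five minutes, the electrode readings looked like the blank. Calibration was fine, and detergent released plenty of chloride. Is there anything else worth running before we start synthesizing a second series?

Retest all eight from DMSO first. With self-associating salts, a plain-water stock can give no significant efflux even when the compound is capable of transport.

1. Prepare 5 mM solutions in neat DMSO and inject them undiluted into the stirred vesicles. For your samples, 120 µL supplies 10 mol%.

2. Work upward by volume, with equal-volume DMSO blanks, as far as solvent leakage allows. Your dose was low, as half-release can take over 15 mol%. Estimate potency from a Hill fit of efflux at 270 seconds.

3. Using a single vesicle batch and dose, run two or three compounds from DMSO, water and 95:5 water/ethanol. Differences after blank correction show that delivery affects activity.

4. Put the stock solvent and concentration next to every value you publish.

Please keep the third step, because findings differ between groups and the comparisons cover just one family. Some of its members work as well from 95:5 water/ethanol as from DMSO in a pH-gradient assay, and it is unknown whether the assay or the solvent explains the contrast.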